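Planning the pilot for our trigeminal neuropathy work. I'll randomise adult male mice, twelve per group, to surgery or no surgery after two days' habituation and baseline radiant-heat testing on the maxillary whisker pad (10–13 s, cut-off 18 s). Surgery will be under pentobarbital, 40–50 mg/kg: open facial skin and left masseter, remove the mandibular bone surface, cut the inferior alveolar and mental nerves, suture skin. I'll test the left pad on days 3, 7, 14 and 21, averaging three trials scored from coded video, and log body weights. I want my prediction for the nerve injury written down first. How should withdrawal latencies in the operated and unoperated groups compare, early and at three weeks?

Radiant-heat withdrawal was developed largely on rodent paws and tails. It relies on innervated skin, reproducible heating and an intact withdrawal movement, so the first concern is whether the operated face retains these. The inferior alveolar and mental nerves belong to the mandibular division and supply the lower teeth, lip and chin. The whisker pad is supplied by the infraorbital nerve of the maxillary division, so it should not become numb, and head withdrawal depends on neck muscles that are spared. Fur and head position affect heating, but similarly in both groups provided the pad is not shaved or incised. Injured mandibular neurons can sensitise their intact maxillary neighbours through the shared ganglion and brainstem circuits, which should shorten latency.

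The other concern is that cutting skin, masseter and bone could itself sensitise the pad, and unoperated controls cannot separate this from transection. That contribution is plausible on day 3 and perhaps day 7. However, the wound lies outside the tested skin, and postoperative inflammation generally subsides over one to two weeks. To explain a deficit of several seconds at day 21, it would have to remain strong after healing, which is unlikely without infection or persistent muscle damage. It could enlarge the early difference but would not reverse it. A sham-exposure group would be needed in the definitive study to measure the nerve's share.

The prediction to record is that operated mice will withdraw sooner than unoperated mice by day 3, remain hypersensitive on days 7 and 14, and still have shorter latencies on day 21, possibly with partial recovery. Unoperated mice should stay near 10–13 seconds, while operated mice might fall to roughly 6–9 seconds. The early difference may include surgical inflammation, whereas the difference at three weeks most likely reflects nerve injury.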